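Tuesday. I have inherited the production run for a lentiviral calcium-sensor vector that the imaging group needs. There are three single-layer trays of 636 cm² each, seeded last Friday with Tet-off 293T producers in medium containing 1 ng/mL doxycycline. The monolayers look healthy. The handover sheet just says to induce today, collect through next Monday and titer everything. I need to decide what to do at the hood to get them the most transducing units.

Each day's titer comes from whichever cells are still on the plastic and no longer repressed. My total therefore depends on lowering the drug while keeping those cells in place all week.

Lowering it is easy. If a drained tray holds back 2 mL and I add 130 mL, I have 1 × 2/132, or about 0.015 ng/mL, plus whatever leaks from the cells. Wednesday's feed cuts that again.

Keeping the cells is harder, because 293T lifts so readily. A PBS wash would remove a trace of drug while risking my later harvests, and it would probably affect each tray differently. So I won't wash, even with medium.

Today I'll drain carefully and trickle in 130 mL of prewarmed, drug-free complete medium right away. Wednesday's supernatant goes to waste. From Thursday I'll collect and refeed daily, counting floaters and stopping if large patches lift. For each tray I'll report the sum of titer × volume over 636 cm².

The evidence for this is narrow. If induction lags although the layers look sound, I'll set up washed and unwashed trays together next time.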